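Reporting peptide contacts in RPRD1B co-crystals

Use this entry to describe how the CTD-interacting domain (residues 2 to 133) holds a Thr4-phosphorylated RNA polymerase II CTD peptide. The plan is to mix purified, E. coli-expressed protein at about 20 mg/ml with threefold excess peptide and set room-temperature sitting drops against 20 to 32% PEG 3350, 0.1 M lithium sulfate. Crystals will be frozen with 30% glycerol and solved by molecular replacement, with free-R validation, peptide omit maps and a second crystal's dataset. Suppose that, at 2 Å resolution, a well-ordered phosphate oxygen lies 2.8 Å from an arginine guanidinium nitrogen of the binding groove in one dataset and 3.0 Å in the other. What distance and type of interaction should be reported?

Follow the peptide from the moment you mix it. It meets roughly 1.3 mM protein while itself at about 4 mM, enough to fill most grooves even with modest affinity. It then waits for days at room temperature, but phosphothreonine is chemically stable under ordinary crystallisation conditions. Sulfate at 0.1 M competes for the arginine and could resemble phosphate in the map. However, a free sulfate would not be covalently joined to Thr4, so continuous omit density with sensible geometry distinguishes them. A well-ordered phosphate on the peptide in both crystals makes that substitution unlikely.

As the drop concentrates, the domain acquires neighbours and might adopt an oligomeric state that is rare in solution. To change your answer, that association would have to remodel the groove or supply the contact artificially. Here the arginine belongs to the binding groove itself, and you are describing a local interaction, so a different assembly would be unlikely to matter. The usual inspection of symmetry mates is sufficient.

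The complex then spends a short time in glycerol before freezing. Peptide loss at that stage would weaken its density, whereas yours is well ordered, so the bound state has survived to measurement. At 2 Å resolution, coordinate uncertainty for ordered atoms is roughly 0.1 to 0.2 Å, which makes your two distances compatible with the same contact.

Report a salt bridge, or charge-assisted hydrogen bond, between the pThr4 phosphate and the arginine guanidinium, with an oxygen-to-nitrogen distance of about 2.9 Å (2.8 and 3.0 Å in two crystals). Name the residue and atoms, and attach no meaning to the 0.2 Å difference.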